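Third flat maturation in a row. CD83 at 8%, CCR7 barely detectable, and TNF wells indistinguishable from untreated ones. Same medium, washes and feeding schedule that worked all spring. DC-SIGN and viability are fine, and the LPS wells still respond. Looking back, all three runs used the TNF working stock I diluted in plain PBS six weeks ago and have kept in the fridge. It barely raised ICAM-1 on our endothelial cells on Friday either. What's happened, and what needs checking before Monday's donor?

Your TNF working stock has almost certainly lost its activity. Dilute TNF in plain PBS sticks to the tube, and six weeks in the fridge adds further loss. The LPS response shows that the DCs can still mature, and the poor ICAM-1 induction points to the same tube in an unrelated cell type. I'd leave the rest of the protocol alone.

Retire that stock and use a concentrated aliquot that has stayed frozen, or a new vial. Spin the vial before opening, reconstitute according to the datasheet, and dilute in sterile PBS with 0.1% low-endotoxin BSA or HSA, staying at or above 10 µg/mL. Freeze single-use aliquots in low-binding tubes at −80°C and dilute into complete medium on the day.

The one thing to check is that the replacement works, and your endothelial cells can tell you overnight. Compare untreated cells with old and new TNF at 0.1, 1 and 10 ng/mL, then stain for ICAM-1. The new material should give a clear rise by 1 ng/mL and a strong one at 10, with the old stock well behind. If a frozen aliquot also fails, recheck the dilution arithmetic and open a new vial, since the parent stock may be affected. An IL-1β well, if you have some, will confirm that the endothelial cells are responsive.

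If Monday is monocyte isolation, go ahead, because you won't need TNF for another five or six days. If it's maturation day and you can't test in time, use a fresh vial or borrow a proven aliquot at your usual dose, keeping untreated and LPS wells alongside. Freeze spare monocytes if you can, so that the donor can be repeated.

Treat the TNF arms of those three runs as reagent failures, and warn anyone else who has used that tube.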